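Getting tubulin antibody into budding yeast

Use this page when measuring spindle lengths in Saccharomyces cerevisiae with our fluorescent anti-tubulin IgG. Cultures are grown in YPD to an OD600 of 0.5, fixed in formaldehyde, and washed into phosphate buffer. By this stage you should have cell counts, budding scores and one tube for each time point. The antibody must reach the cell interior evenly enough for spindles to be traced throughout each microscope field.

Living yeast take up large proteins complexed with Xfect despite their walls, making digestion unnecessary for that kind of delivery. These cells are fixed, so antibody must diffuse in, and ordinary wall digestion applies.

1. Treat with Zymolyase in buffered 1.2 M sorbitol at 30°C, because the wall excludes free IgG.
2. Stop when cells look dark gray under phase contrast, since overdigestion damages structure.
3. Wash, attach to polylysine slides, and permeabilize with cold methanol and acetone to open the membranes.
4. Block with BSA to limit background, then stain and wash.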